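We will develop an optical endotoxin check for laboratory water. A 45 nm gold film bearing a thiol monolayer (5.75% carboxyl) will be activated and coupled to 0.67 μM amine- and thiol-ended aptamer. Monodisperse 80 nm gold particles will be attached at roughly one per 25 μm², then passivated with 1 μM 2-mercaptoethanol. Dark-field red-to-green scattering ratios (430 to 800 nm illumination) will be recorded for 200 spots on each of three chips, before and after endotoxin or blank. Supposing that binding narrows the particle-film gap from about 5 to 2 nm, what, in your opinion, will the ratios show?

An 80 nm gold particle above a gold film scatters through a weaker green mode, near 530 to 560 nm, and a coupled gap mode that shifts to longer wavelengths as the gap closes. Rough estimates put the coupled mode at 600 to 660 nm for a 5 nm gap and 660 to 730 nm for a 2 nm gap, depending on whether the chip is dry or immersed. The green mode changes much less.

The first possible limit is that the resonance could leave the measured band. These estimates remain inside the 800 nm illumination limit, so that would require a considerably smaller gap than supposed. A camera filter cutting off near 650 nm could clip the signal, but nothing stated implies one, and the red channel simply needs to cover the shifted peak.

Crowding could also produce red spots through coupling between particles. However, one particle per 25 μm² means a spacing of about 5 μm, far beyond both the coupling range and the optical resolution. Two hundred spots occupy only about 5,000 μm², and occasional aggregates can be excluded from the initial images.

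Finally, 1 μM mercaptoethanol might seem too little for passivation. An illustrative 100 μl contains 6 × 10¹³ molecules, whereas the particles on 1 cm² offer roughly 4 × 10¹¹ thiol sites. The film is already coated, so supply exceeds demand by about a hundredfold, while the low concentration limits displacement of the aptamer.

Given the supposed narrowing, the red-to-green ratios should rise after endotoxin, while blanks imaged in the same medium should stay near their starting values. Individual spots will vary with particle shape and local binding, so the response should appear as an upward shift in the paired ratios on each chip, with more spots turning red as more gaps close.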